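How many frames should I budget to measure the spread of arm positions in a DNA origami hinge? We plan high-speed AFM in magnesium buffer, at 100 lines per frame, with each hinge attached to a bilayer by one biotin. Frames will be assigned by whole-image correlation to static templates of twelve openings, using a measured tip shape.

That depends on an untested part of your model: it sets motion within a frame to zero. When a real contribution is forbidden, the adjustable quantities imitate it, however much data you collect. A polymer film flattening on a slippery coating, if fitted without slip, gives a convincing curve and a viscosity severalfold too low.

Your adjustable quantity is the opening. For tethered proteins, movement between lines distorts outlines enough to select wrong conformations, even with a known tip and restricted tilt. I suspect that your spread would be inflated too, although origami needs its own check.

Before booking time, simulate known openings line by line, jittering the pose until the edges are as rough as in pilot frames, and see whether matching recovers them. If it doesn't, train a classifier and denoiser on distorted and clean pairs, allowing a million images or more and a few GPU-days. Base your frame count on the openings it can distinguish, and fit orientation only once the opening is assigned.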